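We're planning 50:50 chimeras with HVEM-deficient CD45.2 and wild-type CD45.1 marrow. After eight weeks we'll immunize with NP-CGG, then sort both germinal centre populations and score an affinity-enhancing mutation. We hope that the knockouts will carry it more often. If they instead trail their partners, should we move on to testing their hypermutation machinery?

"Trail their partners" measures the knockouts against cells that they can influence. When an intervention reaches the benchmark too, a difference can't tell you which side moved. Tendon researchers meet this when a chemical treatment shortens collagen's starting spacing: fibrils look stretchier even if they finish at the same spacing as controls.

Your wild-type cells are that starting spacing. The analogy can't give the direction, but beside HVEM-deficient cells, wild-type cells carry the affinity mutation more often than usual, possibly because scarcer T cell help makes their selection stricter. You could spend months explaining a knockout defect that is partly a wild-type gain.

Before any mechanistic work, find out which population changed, because cells sharing a host provide no fixed baseline. Build littermate CD45.2:wild-type CD45.1 chimeras alongside, in equal numbers, with the same reference marrow, ratio and immunization. Plot mutation frequency for all four populations, treating mice as replicates. Compare CD45.2 with CD45.2 across groups, and CD45.1 with CD45.1. Pursue a knockout defect only if the knockouts fall below the littermate cells.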